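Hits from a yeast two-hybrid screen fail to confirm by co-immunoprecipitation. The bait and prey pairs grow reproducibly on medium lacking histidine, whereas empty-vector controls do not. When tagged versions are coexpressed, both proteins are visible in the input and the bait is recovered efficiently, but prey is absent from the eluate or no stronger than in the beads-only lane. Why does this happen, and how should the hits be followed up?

The likeliest explanation is a weak or transient interaction. A little HIS3 expression supports growth, whereas co-IP requires complexes to survive dilution and washing. Some hits will also be sticky preys, which empty-vector controls miss.

First retest each prey against unrelated baits, then rank the specific ones on 1 to 50 mM 3-AT and a second reporter. Drop those that grow with any bait.

Repeat co-IP on the best using 100 to 150 mM salt, 0.1% NP-40 and three quick washes, alongside a known interacting pair. Preclear to reduce bead background. If that fails, crosslink cells with about 1 mM DSP, move the tag, or try the original prey fragment.

Split luciferase or proximity labeling is a good fallback, particularly with a binding-defective mutant as the control.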